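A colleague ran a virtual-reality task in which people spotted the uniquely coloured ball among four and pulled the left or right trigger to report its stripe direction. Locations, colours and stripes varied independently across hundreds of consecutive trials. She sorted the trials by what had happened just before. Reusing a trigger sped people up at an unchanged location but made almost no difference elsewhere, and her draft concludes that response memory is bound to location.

The conclusion is premature, since older responses may transfer even when the latest does not. Support for this is limited, so check these recordings. Model eight lags jointly, including colour and location history, and estimate the changed-location benefit at lag one, over lags 2–8, and their difference.

Then score each earlier trigger +0.5 if it matches and −0.5 otherwise. Sum the scores, weighted by fitted exponential forgetting and by a spatial rule: equal everywhere, same location only, or declining exponentially with distance. Compare the three regressions by AIC, and check their predictions against each lag's observed benefit.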